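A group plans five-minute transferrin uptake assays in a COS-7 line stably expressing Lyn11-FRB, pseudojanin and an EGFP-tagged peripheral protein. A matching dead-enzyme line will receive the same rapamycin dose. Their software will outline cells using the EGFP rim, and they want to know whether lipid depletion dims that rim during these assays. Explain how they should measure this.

Model answer: Rapamycin's inhibition of mTOR is an obvious concern, but both lines receive the drug, so it is controlled.

More interesting is that every available baseline includes part of the depletion system. A component that acts early can consume a response before recording starts. Lyn11-FRB can reduce a peripheral protein's membrane localization, so a flat trace may mislead anyone asking whether the protein normally needs PI(4,5)P2.

That error requires extending the result to cells without the anchor. This group asks only whether a rim fades in the very line that it will assay. Any protein displaced beforehand will be equally absent during those assays, so the anchor-bearing baseline is the relevant one.

They should record rim intensity before rapamycin and throughout the five minutes, normalize each cell to its own starting value, and compare the active and dead-enzyme traces.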